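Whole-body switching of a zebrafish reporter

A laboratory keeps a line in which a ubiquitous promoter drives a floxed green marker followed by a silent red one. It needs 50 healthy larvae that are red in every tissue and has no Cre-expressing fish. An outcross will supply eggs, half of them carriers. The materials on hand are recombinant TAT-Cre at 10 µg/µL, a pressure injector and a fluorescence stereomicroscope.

Success depends mainly on giving enough protein, which means about 1 ng per embryo. The 50–100 pg familiar from mRNA work is ten to twenty times too little and gives no visible switching. The likely reason is that a message is translated repeatedly, while injected enzyme is never replaced.

1. Choose the dose. Aim for 1 ng and err towards 2 ng if unsure. At 0.5 ng most larvae are mosaic, whereas 1 ng converts most completely with little harm. Use 10 ng only if complete conversion justifies losing about half the embryos.

2. Prepare the solution. Concentration in µg/µL equals dose in ng divided by volume in nL, so a 1 nL injection requires 1 µg/µL. Confirm the lot's concentration, then mix 1 µL of this stock with 9 µL of ultrapure water on ice that morning.

3. Work out the egg number. Divide the larvae wanted by the product of the healthy and fully converted fractions, which is about two thirds. Two carriers per larva gives a margin, so this job calls for 100 carriers, or 200 eggs.

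4. Calibrate the drop and inject into the cell at the one-cell stage. Placing protein inside the chorion is ineffective despite the cell-penetrating tag. Keep uninjected and mock-injected siblings.

5. Score at four days. A fully converted larva is evenly red and has no green. Red alone is insufficient evidence, because mosaics show it too.

6. Adjust the next session. Double the dose if larvae are healthy but mostly mosaic. Lower it if deaths and malformations clearly exceed those of the controls.

These amounts rest on one commercial lot and one reporter, and true doses may be up to twice the nominal values. Where toxicity begins between 1 and 10 ng is unknown. For a new preparation or locus, compare 0.5, 1, 2 and 5 ng and adopt the dose giving the most healthy, fully converted larvae. Local injection at later stages is untested.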